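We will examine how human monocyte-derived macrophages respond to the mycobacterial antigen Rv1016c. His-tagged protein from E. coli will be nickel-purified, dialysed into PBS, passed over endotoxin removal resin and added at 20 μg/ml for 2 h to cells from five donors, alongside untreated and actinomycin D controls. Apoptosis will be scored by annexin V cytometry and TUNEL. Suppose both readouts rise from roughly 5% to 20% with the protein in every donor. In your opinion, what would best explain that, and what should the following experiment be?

I'll start with what the assays detect. Annexin V binds accessible phosphatidylserine, and TUNEL labels DNA ends. Together they suggest apoptosis, although leaky necrotic cells can register in both. Detaching macrophages can damage membranes, but that should affect untreated cells too and would hardly quadruple TUNEL staining.

What would I see if Rv1016c were inert? Some E. coli endotoxin could survive the resin, and traces readily induce cytokines. However, LPS alone generally activates NF-κB and survival programmes in human macrophages. Rapid killing usually requires sensitisation, such as blocked transcription, and the actinomycin D is in separate wells. I would expect activated cells with death still near 5% at two hours, so endotoxin is a poor explanation for fifteen extra percentage points.

Imidazole or nickel carryover also seems too small. After dialysis and dilution into medium, neither should approach concentrations that kill this quickly.

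My best explanation is therefore that Rv1016c induces apoptosis in a subset of these macrophages. Since it is a lipoprotein, TLR2 is a plausible route, although the recombinant protein's lipidation is unknown. I would next run a dose and time series with TLR2-blocking antibody versus an isotype control, measuring caspase-8 and caspase-3 activation alongside annexin V with a viability dye. Including a pan-caspase inhibitor would test the mode of death, while protease-digested protein and a mock purification would confirm the attribution. Loss of killing with TLR2 blockade would identify the receptor to pursue.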